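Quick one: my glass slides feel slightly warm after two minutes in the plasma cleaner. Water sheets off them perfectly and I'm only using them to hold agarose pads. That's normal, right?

Yes, that's normal. The plasma deposits a little energy in the glass, so two minutes commonly leaves slides warm, and water sheeting off shows that the cleaning worked.

Let them cool for a minute before adding the agarose, and use them within an hour or so if you want the best wetting, since the effect fades in air.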